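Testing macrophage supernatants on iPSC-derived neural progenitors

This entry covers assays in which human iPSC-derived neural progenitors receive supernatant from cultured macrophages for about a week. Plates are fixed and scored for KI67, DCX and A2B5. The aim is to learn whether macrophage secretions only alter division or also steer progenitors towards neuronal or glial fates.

1. Plate progenitors in KnockOut DMEM/F-12 plus 2% B27, with a parallel set in Neurobasal/B27. This choice matters most, because Neurobasal/B27 can conceal differentiation even as KI67 drops.
2. Work below passage 10. Prolonged expansion can abolish the A2B5 response in cells that still form spheres.
3. Include a known differentiation inducer in each base, since slower division does not prove that the other markers can move.
4. Collect supernatant in a serum-free medium and confirm macrophage viability. Serum-containing RPMI can itself inhibit differentiation.
5. Apply one batch to both sets at 5%, 12.5% and 25% for eight days. Match every dose with incubated cell-free medium to account for the carrier.
6. Fit percent positive ~ conditioning × basal medium × dose + (1 | experiment). The interactions test whether the base changes the response.
7. Accept a negative result only when it holds across bases that respond to the inducer.

These precautions rest on limited evidence from monocytes and a single embryonic-derived line. Use the parallel plates to check them for each iPSC line.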